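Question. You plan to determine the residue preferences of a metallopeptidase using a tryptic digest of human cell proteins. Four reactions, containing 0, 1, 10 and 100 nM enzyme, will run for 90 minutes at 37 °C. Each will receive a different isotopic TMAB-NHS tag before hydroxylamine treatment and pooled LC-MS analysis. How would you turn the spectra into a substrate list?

Model answer. The measurement itself exposes the molecules to reactive conditions, which can convert some into unexpected forms. Similarly, a quinoline N-oxide in a protein crystal can rearrange, probably under the very X-rays used to see it. Here, peptide altered by an enzyme channel's tag would be scored as cleaved, while alteration in the control would conceal cleavage.

Specifically, impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, unequally between tags. Hydroxylamine does not undo iodination. I would search for these products, then exclude all peptides with those residues, whether modified or not. For the rest, I would calculate cleavage as 1 − enzyme intensity/control intensity and require a consistent dose trend. Preferences for Cys, Tyr and His would be reported as untested.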